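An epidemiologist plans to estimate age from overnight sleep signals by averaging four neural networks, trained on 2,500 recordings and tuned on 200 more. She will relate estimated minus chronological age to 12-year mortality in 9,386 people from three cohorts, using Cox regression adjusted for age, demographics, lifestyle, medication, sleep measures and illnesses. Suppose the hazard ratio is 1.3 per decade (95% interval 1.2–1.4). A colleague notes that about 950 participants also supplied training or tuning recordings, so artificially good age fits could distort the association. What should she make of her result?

Let's follow one participant through the study. She sleeps, her arousals and slow waves are recorded, and the networks later assign her an age. If her recording was used in training, they may partly remember her true age, so even if her sleep looks ten years older, her gap gets pulled toward zero. Her subsequent survival is unaffected, and the networks were taught age, so they had no direct access to that outcome.

How much could this move our answer? About 950 of 9,386 people, or 10%, are affected. If their ages were memorised perfectly, their gaps would all be zero and they would tell us almost nothing about the slope, leaving the other 90% to determine it. If their gaps were halved while their risks stayed the same, their own slope would double, but they would supply only about 3% of the variation in gaps. Roughly, we would move a hazard ratio of 1.30 to 1.31. To manufacture the whole association, this small group would need fitting errors tied very strongly to later death, and age training gives us little reason to expect that.

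We should also ask whether her night in the sensors represents her usual state. Unfamiliar equipment or a bad day may fragment her sleep, but such passing disturbances mostly add noise and weaken the association. And if she is very old, the networks will tend to guess too young, but adjusting for chronological age already deals with the main part of that effect.

So the epidemiologist can take the result as it stands: sleep that looks a decade older is associated with about 30% higher mortality hazard, beyond the measured covariates. Refitting without the 950 is an easy way to answer her colleague, and we should expect about 1.3 again, with a slightly wider interval. That supports a prognostic marker, without showing that older-looking sleep causes death.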